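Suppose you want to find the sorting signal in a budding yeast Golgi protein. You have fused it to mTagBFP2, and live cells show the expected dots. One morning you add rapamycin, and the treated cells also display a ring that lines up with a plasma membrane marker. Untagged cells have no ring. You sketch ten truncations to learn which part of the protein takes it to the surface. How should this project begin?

It should begin with a different fluorescent protein. In budding yeast, many mTagBFP2 fusions to internal proteins turn up at the plasma membrane because of the tag, and one construct can do this today and look normal tomorrow. Imagine your truncations behaving that way. You would map a sorting signal that doesn't exist. Your controls wouldn't warn you, because the fluorescence really does come from the tag and really is at the membrane.

So rebuild the full-length fusion with GFP, using the same promoter, linker, terminus and copy number. Put both strains on the microscope, with and without rapamycin, on at least three different days. Work out the fraction of ringed cells for each day. You may add an unrelated blue fusion, but its having no rings won't clear yours.

Now comes the decision that matters. If rings reliably follow rapamycin with GFP as well, make your truncations in the GFP version. If they occur only in blue, report a probable tag artifact. Until you know, mention the ring as suspect and say nothing about trafficking.

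The dots may still be useful, so test them separately against a Golgi marker and markers of other punctate organelles. Take about 30 cells in each of three replicates. Two dots colocalize if they share a z-section and overlap by more than half their area. Divide colocalized dots by total dots in each channel, and if brightness differs, trust the channel with fewer dots. You want more than 44% with the intended organelle and less than about 5% elsewhere, counting late Golgi and early endosomes together.

This warning rests on qualitative observations from one laboratory, in log-phase cells at 30 °C. Its cause and frequency are unknown, and your ring might be real. GFP can mislead in other ways, which is why you want two tags to agree.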